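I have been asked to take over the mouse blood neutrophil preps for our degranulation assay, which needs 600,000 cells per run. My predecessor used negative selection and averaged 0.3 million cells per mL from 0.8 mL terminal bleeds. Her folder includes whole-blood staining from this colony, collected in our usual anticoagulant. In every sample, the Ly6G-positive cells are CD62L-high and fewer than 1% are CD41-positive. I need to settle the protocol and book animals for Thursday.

Before booking, I should consider whether the kit is losing cells that I could keep. Neutrophils in mouse blood often travel with platelets attached, and those complexes are recovered poorly by negative selection, probably because they leave with the unwanted cells. Where that is happening, depleting the donors' platelets beforehand can help in a way that gentle spins cannot.

It would show up as the platelet marker CD41 on Ly6G-positive cells, and here almost none have it. It matters that she stained whole blood, because a purified sample could look clean simply through having lost its aggregates. These cells were free of platelets before they reached the magnet. A depleting antibody would therefore add an injection and a bleeding risk with almost nothing to rescue.

I will keep her protocol and use untreated mice. Each should provide 0.3 million × 0.8 = 0.24 million cells. Dividing 0.6 million by that gives 2.5, so I will book three donors and record blood volumes and cell counts as usual.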